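A cortisol sensor built from a short DNA strand can give a falling signal in a cool room, none in a warm room, and a rising one at body temperature. The strand still binds the hormone when silent, and probably just changes shape too little. Tested only there, it would be thrown away.

Plant breeders risk a similar loss when growing eggplant embryos from immature pollen. Some varieties make only lumps of tissue on the usual medium, but produce embryos on a leaner mixture with different hormones, for reasons still unknown. The two cases share a pattern, in which one test condition delivers what sounds like a permanent verdict.

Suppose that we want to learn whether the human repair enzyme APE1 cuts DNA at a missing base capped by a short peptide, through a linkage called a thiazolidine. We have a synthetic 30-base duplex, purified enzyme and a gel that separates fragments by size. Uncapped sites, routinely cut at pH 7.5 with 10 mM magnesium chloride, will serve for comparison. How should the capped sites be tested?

The familiar recipe was developed for just one of the two contestants, and a rival with different needs will be underrated by it. The solution around the enzyme is the counterpart of the sensor's temperature and the breeder's medium. In the routine solution, even ten thousand times the usual enzyme dose barely cuts the capped site, which invites the false conclusion that APE1 cannot do so.

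No analogy supplies the remedy, and its mechanism is unknown, but the capped site is cut at pH 6.8 with just 0.1 mM magnesium chloride. Run that solution beside the routine one, with about 20 nM enzyme at 30°C, and sample for 40 minutes alongside enzyme-free controls. Expect half to be cut in roughly 17 minutes, with little gain from further enzyme. Finally, label the strand's 3′ end, which marks the piece that keeps the peptide. If that piece moves through the gel more slowly than its uncapped counterpart, APE1 has cut the DNA with the cap still in place.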